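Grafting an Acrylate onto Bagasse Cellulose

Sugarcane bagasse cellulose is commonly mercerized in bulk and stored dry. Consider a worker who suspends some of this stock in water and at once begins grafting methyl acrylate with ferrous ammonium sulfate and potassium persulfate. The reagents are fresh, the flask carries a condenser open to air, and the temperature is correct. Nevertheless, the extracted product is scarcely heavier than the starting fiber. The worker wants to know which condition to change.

The first thing to change is the fiber's time in water. Drying is thought to close the pores through which reagents reach grafting sites, and unswollen fiber can forfeit almost the entire yield. Oxygen is the familiar suspect in radical polymerization, but excluding it offers little with this initiator and apparatus.

Stir 0.5 g of fiber in 100 mL of water at room temperature for 24 hours. Without draining it, warm the suspension to 40 °C under a condenser in a fume hood. Add equimolar iron salt and persulfate, initially trying a few millimolar. Allow 10–15 minutes, introduce distilled monomer slowly to 0.24 mol/L, and heat at 55–65 °C for two hours. Wash with water, remove homopolymer by 72 hours of acetone Soxhlet extraction, and dry. Percent grafting equals 100 × dry mass gained / original dry mass.

The necessary soak is not well established. For each new fiber, compare replicate portions with and without soaking, and increase the duration until grafting becomes steady.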